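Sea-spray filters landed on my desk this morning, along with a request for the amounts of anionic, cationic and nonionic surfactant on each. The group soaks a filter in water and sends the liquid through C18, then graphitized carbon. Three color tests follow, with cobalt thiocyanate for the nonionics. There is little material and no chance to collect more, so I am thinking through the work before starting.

Scarce material tempts me to put both eluates together, but the classes would interfere. Anionics, mostly from C18, would hide the cationics coming mostly from carbon, and cationics can pass for extra nonionics. The partial separation is worth more to me than a stronger extract.

I will therefore dry each eluate alone, redissolve it in a measured volume of water, and do all three tests on it, since classes overlap between cartridges. The addition happens last: each class's recovered amount per filter is C₁V₁ + C₂V₂, using the two blank-corrected concentrations and their extract volumes.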